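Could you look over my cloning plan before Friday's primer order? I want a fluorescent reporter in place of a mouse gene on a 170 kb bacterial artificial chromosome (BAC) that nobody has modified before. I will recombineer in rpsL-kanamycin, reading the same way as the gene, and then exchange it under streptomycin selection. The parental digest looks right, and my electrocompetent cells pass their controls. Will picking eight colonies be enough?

Order a second primer pair with the cassette-binding segments swapped, and build both orientations together. Although the cassette is temporary and has its own promoter, its direction can decide whether the intermediate survives propagation. Extra colonies will not rescue an unstable design. At human transthyretin, only the direction opposite to the gene has worked, but one locus cannot predict yours.

Screen a 96-well plate of each across both junctions, digest the positives, and retransform. Continue with whichever retains its digest and streptomycin sensitivity after regrowth, and insert the reporter in the gene's direction.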